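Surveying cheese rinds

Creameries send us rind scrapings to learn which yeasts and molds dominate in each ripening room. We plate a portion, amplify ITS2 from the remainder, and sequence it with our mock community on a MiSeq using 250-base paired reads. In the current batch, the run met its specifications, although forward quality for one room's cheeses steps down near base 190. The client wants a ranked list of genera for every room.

The telling detail is that quality drops in only one room's samples. Those rinds may share a fungus whose reads deteriorate midway. Ordinary DADA2 processing could discard it even if it covers the cheese.

1. Strip primers and read-through, then plot both read directions for each rind. Pooled plots can conceal sudden drops and spreading quartiles. Scarce affected fungi may leave no trace in either view.
2. **Before any filtering, run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on the whole batch.** Keep pairs with two surviving mates. This step does the rescuing, because it clips each read where five consecutive bases first average below Q20. A looser maxEE would admit bad tails that still merge poorly.
3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors from those reads, denoise and merge. ITS2 varies in length, so avoid tools that demand equal-length reads.
4. Follow each rind's retention from raw pairs through merging. Look into unusually heavy losses, which may hide a missing genus.
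5. Rerun without step 2 to measure its effect. Compute log2(trimmed relative abundance / untrimmed relative abundance) per genus and rind. List new detections apart, since their denominator is zero. Compare counts too, because a recovered yeast lowers every other share.
6. Look for long amplicons that disappeared, since merging needs combined mate lengths of at least the amplicon length plus 12. If necessary, use milder trimming, concatenation or forward reads only.
7. Consult the plates and the mock, which should contain expected rind fungi, for an independent check. Mixing by DNA mass gives only approximate agreement because genome size and ITS copy number differ.

Keep these checks in every batch. Support for the procedure comes from a narrow range of communities, the reason for the collapse is unsettled, and other window settings might work better.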